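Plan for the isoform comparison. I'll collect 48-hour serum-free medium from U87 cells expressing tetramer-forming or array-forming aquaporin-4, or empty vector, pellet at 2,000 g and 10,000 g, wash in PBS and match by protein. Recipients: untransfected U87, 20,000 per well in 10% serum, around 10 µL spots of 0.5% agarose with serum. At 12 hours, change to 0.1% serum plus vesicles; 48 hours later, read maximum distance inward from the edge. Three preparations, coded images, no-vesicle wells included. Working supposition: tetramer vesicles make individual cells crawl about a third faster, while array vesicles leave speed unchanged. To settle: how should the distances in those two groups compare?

Maximum distance is set by the few leading cells, so it depends slightly on how many cells there are as well as how fast they move. If tetramer vesicles promoted division, could that pass for faster crawling? All wells start with the same number and share the first 12 hours, and the vesicles act only in 0.1% serum, where U87 growth is slow. The farthest cell also advances very little as numbers rise. With around a hundred cells entering a spot, even doubling that number would add only roughly 10% to the maximum, and an extra doubling in 48 hours of near starvation is a generous allowance. Proliferation is therefore unlikely to mimic or hide a speed difference of a third.

The tetramer group should reach farther into the spots than the array group, by roughly a third if the cells turn about as often in both. For illustration, 300 µm with array vesicles would correspond to about 400 µm with tetramer vesicles. Any distance covered before treatment is common to both and would trim that ratio somewhat. The array group should sit close to the empty-vector group, and close to the no-vesicle wells too if ordinary U87 vesicles have little effect.

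I'll average the spots within each preparation and compare groups across the three preparations, expecting tetramer to exceed array in each.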